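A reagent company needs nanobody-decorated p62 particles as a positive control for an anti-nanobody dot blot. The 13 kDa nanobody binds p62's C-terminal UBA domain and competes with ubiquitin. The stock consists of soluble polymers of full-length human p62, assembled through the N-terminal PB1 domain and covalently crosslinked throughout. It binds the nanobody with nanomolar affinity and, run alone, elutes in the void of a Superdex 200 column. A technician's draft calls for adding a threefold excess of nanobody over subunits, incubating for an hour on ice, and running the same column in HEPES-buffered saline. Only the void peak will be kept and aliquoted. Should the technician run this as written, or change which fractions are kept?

The choice of fractions depends on whether nanobody binding could move p62 out of the void. That would require the polymers to come apart, and there is no credible route to it here. Assembly is through the PB1 domain, the nanobody binds the UBA domain at the other end, and the subunits are covalently crosslinked. Even if binding disturbed UBA contacts, it could not release small species. Decoration only adds mass to something already excluded from the column.

Crosslinking might have masked the epitope, but this stock is stated to bind with nanomolar affinity. Competition with ubiquitin is likewise immaterial, since none is being added and the nanobody is in excess. At ordinary preparative concentrations, a threefold excess for an hour on ice should occupy most accessible sites, and a dot blot control does not need complete occupancy.

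Some nanobody could dissociate during the run as the free pool is left behind. However, the polymer carries a high local concentration of sites that favours rebinding, and modest losses would still leave ample antigen. Anything that dissociates after collection stays in the aliquot and is spotted with it.

The remaining question is whether the void could contain nanobody that is not bound to p62. A free 13 kDa protein elutes far later on Superdex 200, so the separation is generous, and nothing stated suggests that it aggregates. A monovalent nanobody should not bridge polymers into a precipitate either. The void cannot distinguish decorated from bare particles, but the known binding makes bare particles implausible, and collecting later fractions would mainly restore the excess nanobody that the column is meant to remove.

The technician should run the draft as written, keeping and aliquoting only the void peak. I am highly confident that it will contain the nanobody-decorated p62 particles and serve as the intended positive control.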